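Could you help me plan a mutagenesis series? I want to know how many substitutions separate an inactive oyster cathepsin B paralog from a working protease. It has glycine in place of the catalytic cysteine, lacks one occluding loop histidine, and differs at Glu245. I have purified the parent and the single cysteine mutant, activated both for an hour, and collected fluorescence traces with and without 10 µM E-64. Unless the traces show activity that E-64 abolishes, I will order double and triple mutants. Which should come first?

The changes at the loop and at Glu245 tell me that your mutant may bind ligands abnormally even if it already catalyzes cleavage. Losing Glu245 can prevent Z-Arg-Arg-AMC cleavage, and loop changes may weaken CA-074 binding. A restored paralog can also resist E-64 and destroy itself well within your hour of activation. Your rule could therefore overcount the substitutions needed, so retest the single mutant before ordering anything.

1. Prepare mutant and parent identically. Add substrate blanks, a pepsin-only mock, unprocessed zymogen, and an active cathepsin B.
2. Treat with immobilized pepsin at pH 4 and room temperature, sampling at perhaps 1, 2, 5, 10, and 30 minutes. Stop each sample with 10 µM pepstatin A, spin out the beads, and assay at once. Adopt the time that gives peak activity.
3. Use 200 µL wells with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate buffer. Read for thirty minutes at room temperature and take initial slopes. Vary both pH and enzyme concentration.
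4. Titrate E-64 and CA-074 from 0.01 to 100 µM, preincubating inhibitor and vehicle wells for fifteen minutes each. Residual activity is the inhibited slope divided by the vehicle slope, both blank-subtracted.
5. Confirm digestion of protein substrates with pepstatin present, and verify by gel that the parent was processed and survived.

One substitution is sufficient if the mutant cleaves reproducibly, its rate increases with processing and concentration, and parent and mock remain at background. Weak inhibition or missing probe labeling would not change that answer. Comparable cleavage by the parent would suggest contamination, and a second preparation helps exclude a contaminant confined to one batch.

These cautions rest on little evidence, and your titration may show full sensitivity. Order further mutants for this question only if the promptly assayed single mutant remains inactive.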